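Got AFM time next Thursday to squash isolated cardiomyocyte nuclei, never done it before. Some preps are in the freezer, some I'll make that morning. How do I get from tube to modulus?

Use the fresh preps for your main numbers. Practice on frozen ones first and analyze them separately, since nuclei frozen in concentrated glycerol can stay shrunken back in buffer and may read stiffer. Compare sizes to check yours.

Settle nuclei onto poly-L-lysine coated glass for 20 minutes, rinse gently, and keep one buffer throughout, because magnesium and salt alter stiffness. Use a tipless cantilever of about 0.03 to 0.1 N/m, calibrating sensitivity on glass in buffer and spring constant by thermal tune.

Photograph each nucleus, get its height from the contact point relative to glass, and compress at 1 to 2 µm/s. Take three curves each on about 20 nuclei per prep.

Subtract baseline and cantilever deflection, then fit the first 10% of compression with a two-contact Hertz model (half the compression per contact, Poisson's ratio 0.5), using each nucleus's own dimensions. Report an apparent modulus, since these nuclei are elongated and adhesion flattens them, and plot it against size.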